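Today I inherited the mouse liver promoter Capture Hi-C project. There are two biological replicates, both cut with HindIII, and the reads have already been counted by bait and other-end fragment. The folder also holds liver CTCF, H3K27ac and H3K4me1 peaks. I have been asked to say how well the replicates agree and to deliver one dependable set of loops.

My first instinct is to intersect fragment IDs, but that would understate agreement. With ligation products sampled so thinly, a real loop can peak several fragments away in the second mouse. Exact overlap also reflects the caller, from under a tenth for ChiCMaxima to about half for GOTHiC, whose calls can nevertheless overlap active chromatin less. The matching rule therefore needs most of my attention.

I will first drop trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.

For each mouse, I will smooth each bait's counts within 1.5 Mb by loess with span 0.05, then locate maxima in sliding windows of 20 covered fragments. Window size is the most influential calling setting, so I will also try 50, expecting fewer, better-supported calls biased toward short distances. A maximum stays if its smoothed signal exceeds exp(mean(ln count)) over that bait's covered fragments in the same 30 kb distance bin.

Then comes the key decision. I will measure from every call to the nearest call for that bait in the other mouse and choose a tolerance from the distribution, beginning at 20 kb. Calls supported in both mice within it become my final set. I will report exact and tolerant matches as fractions of each mouse's calls.

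This has not worked equally well in every lab, so I need my own checks. I will overlay quantile-normalized, smoothed profiles and look for shared peaks beneath unmatched calls. For each of the three ChIP peak sets, I will divide the fraction of called other ends overlapping peaks by that fraction among all mappable non-bait fragments. Enrichment will only be indirect support.

I should also assess CHiCAGO under identical matching rules, running its replicates jointly for any final list, because each caller finds plausible loops the other misses. My handover must explain that local maxima have no significance or strength scores, their sensitivity is unknown, and 20 kb matches cannot pinpoint enhancers.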